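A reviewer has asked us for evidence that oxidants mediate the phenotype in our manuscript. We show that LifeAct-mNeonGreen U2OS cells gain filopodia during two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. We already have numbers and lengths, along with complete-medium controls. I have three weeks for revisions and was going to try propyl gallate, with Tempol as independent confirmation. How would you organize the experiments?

Those two reagents could mislead you in the same way. At 20 µM, propyl gallate increases filopodia number in starved U2OS cells, most likely because its dismutase-like activity converts superoxide to H₂O₂, the actual messenger. Tempol also mimics superoxide dismutase.

Spend the first week on the decisive comparison, starvation with or without 60 µg/mL catalase. Include fed cells and a heat-inactivated enzyme control, and leave antioxidant antifade supplements out. From each repeat's means, express inhibition as (starved − starved with catalase) / (starved − fed).

In week two, ask whether two hours of 0.2 mM H₂O₂ induces filopodia in complete medium. Run a glucose add-back too, because your starvation also withdraws serum.

In week three, test propyl gallate against matched ethanol under fed, starved, and starved-plus-catalase conditions. The enhancement rests on limited evidence, so measure its magnitude yourself, keeping number and length separate.

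You can tell the reviewer that the data support extracellular H₂O₂ mediation if catalase suppresses the phenotype and peroxide recreates it. An enhancement that catalase abolishes adds further weight.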